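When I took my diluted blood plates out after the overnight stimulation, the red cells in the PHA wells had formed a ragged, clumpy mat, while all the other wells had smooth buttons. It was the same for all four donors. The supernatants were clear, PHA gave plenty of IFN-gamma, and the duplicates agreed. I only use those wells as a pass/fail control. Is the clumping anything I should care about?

No, that's normal. PHA is phytohaemagglutinin, a lectin that cross-links sugars on red cells, so they settle as a ragged mat instead of rolling into a smooth button. With clear supernatants, plenty of IFN-gamma and agreeing duplicates, your positive controls have passed, and you can carry on as you are.

The mat can lift more easily than a button when you harvest. If you find yourself picking up red cells, spin the plate at about 400 g for five minutes and draw from the top, leaving a little liquid behind.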